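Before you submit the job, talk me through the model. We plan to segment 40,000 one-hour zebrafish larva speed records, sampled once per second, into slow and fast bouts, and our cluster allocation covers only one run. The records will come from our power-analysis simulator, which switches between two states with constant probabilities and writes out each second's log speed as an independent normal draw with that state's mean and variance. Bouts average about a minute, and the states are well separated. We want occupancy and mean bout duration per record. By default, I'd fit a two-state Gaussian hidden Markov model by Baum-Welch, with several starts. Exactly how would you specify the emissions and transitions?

The usual worry with a hidden Markov model of swimming is that real bouts are not geometrically distributed and successive speeds are correlated within a bout. Your simulator rules out both. Constant switching probabilities give geometric durations, and independent normal draws give exactly the Gaussian emissions you would be fitting. A semi-Markov or autoregressive model would have nothing extra to capture.

Resolution is also comfortable, since a typical bout spans about 60 samples. Each record holds roughly 60 bouts, or 30 per state, so its mean duration for a state will scatter by about 18% around the generating value. That is sampling variation your power analysis should retain. With well-separated states and that many switches, poor local optima and unvisited states are unlikely, and your multiple starts cover the former. The 144 million observations are also manageable, because two-state updates are cheap and records can be fitted independently.

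For emissions, I would use one univariate normal per state on the log speeds as written, with a separate mean and variance for each. Initialise the means near the record's 10th and 90th percentiles, perturb them between starts, and keep the fit with the highest likelihood. Label the state with the lower mean as slow.

For transitions, use a time-constant two-by-two matrix with both switching probabilities free and initialised near 1/60, and start with equal initial state probabilities. Run Baum-Welch with the usual scaled recursions. Occupancy is the average posterior probability of each state, and mean bout duration in seconds is one divided by that state's fitted exit probability, which avoids treating the truncated first and last bouts as complete.

The model matches the process generating the data, so I see no material risk of misspecification wasting your one run. Submit it as you planned.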